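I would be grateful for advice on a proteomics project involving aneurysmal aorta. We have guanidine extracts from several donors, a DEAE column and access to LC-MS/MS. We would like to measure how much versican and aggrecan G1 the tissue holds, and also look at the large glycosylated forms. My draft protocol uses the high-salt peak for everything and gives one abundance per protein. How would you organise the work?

Use unfractionated extract for total extractable G1, and keep the high-salt peak for the glycosaminoglycan-bearing forms. Cleaved G1 lacks the chains needed for tight binding, and diseased aorta holds enough of it that the peak should give weaker G1 than the extract. An overall proteoglycan gain of roughly threefold will not make up the difference.

Start by dialysing into buffer containing 150 mM NaCl at pH 7.5, and hold back a portion. Run the gradient and collect the flow-through, the early peak at about 250–600 mM and the late peak at 650–900 mM. Give every sample the same deglycosylation, trypsin digestion and peptide load. Then add up intensities in 50-residue windows and map log2(late peak/extract) onto the domains.

Replace your single abundance with separate G1 and G3 values, since a fall in one can cancel a rise in the other. Late-peak G3 may include C-terminal fragments as well as intact molecules. The evidence is modest, particularly for versican's G3 gain, so pilot this first and immunoblot for versikine in the early peak.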